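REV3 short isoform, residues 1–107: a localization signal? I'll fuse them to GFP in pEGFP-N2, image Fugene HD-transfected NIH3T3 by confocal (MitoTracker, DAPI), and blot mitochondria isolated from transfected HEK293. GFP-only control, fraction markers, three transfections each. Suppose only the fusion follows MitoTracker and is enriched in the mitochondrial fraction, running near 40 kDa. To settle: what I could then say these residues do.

GFP fusion tests work best for self-contained targeting sequences, such as classical mitochondrial presequences, which act from a free N-terminus and need nothing from the rest of the protein. Your construct suits that logic. In pEGFP-N2 the insert precedes GFP, so these residues keep their natural position, and 107 residues is ample for a typical signal. GFP alone normally spreads through the cytosol and nucleus, and your control checks that under the same conditions.

One concern is that a fusion held on the outer membrane would follow MitoTracker and co-purify just as an imported one would. Ordinary confocal imaging cannot separate these locations. The band doesn't decide it either: roughly 12 kDa of REV3 plus 27 kDa of GFP and a linker gives about 40 kDa, consistent with an intact fusion, although a small cleavage could be missed and some imported proteins are never cleaved. This would matter for a claim of matrix import, but you are asking about localization, and selective delivery to the surface would still be mitochondrial targeting.

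Overexpressed protein could also aggregate and pellet with mitochondria. To mislead you, however, those aggregates would also have to trace the MitoTracker network in intact cells of a second line, which is unlikely.

With those results and clean fraction markers, you could say that residues 1–107 of the short isoform contain a mitochondrial localization signal, sufficient to direct an unrelated protein to mitochondria in these cells. That leaves open which compartment it reaches and whether the native isoform requires these residues. Protease protection and a deletion construct would address those separate questions, but your sufficiency claim needs neither.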